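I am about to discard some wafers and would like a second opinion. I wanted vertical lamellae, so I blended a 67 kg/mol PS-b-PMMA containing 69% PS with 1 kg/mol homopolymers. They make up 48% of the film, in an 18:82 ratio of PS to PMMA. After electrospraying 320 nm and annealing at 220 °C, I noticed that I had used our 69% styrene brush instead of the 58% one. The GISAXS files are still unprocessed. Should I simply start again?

Writing these off as horizontal lamellae could cost you the very films you wanted. The 55–60% styrene window belongs to neat copolymers, and your blend is likely to be mostly vertical on the brush you used.

Very short chains probably concentrate at the substrate. Flat lamellae with PS against the brush would deny that surface to your plentiful PMMA homopolymer, while upright lamellae let both additives reach it.

Start with composition. Total PS is 0.52 × 0.69 + 0.48 × 0.18, about 0.45, so lamellae are likely. Your loading should allow good order, although PMMA-rich additions can bring disorder a little above one half.

Next, process the scattering, locating the primary peak q* by following it from lower loadings. In-plane peaks at integer multiples of q* without a ring support vertical lamellae. A ring signals randomly oriented material.

Finally, cleave one wafer and inspect its full depth, since horizontal layers can hide behind the beamstop. The evidence is limited and some compositions give mixed orientations, so keep the rest if the lamellae stand all the way down.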